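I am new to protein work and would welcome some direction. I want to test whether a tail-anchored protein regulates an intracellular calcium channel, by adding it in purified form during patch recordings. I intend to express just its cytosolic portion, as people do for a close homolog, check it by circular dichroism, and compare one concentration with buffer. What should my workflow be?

Make the whole protein your starting material, and keep the cytosolic portion for comparison. Homologs can differ sharply here. Purified Bcl-2 inhibits IP3R1 without its anchor, whereas anchorless Bcl-xL fails at a concentration where full-length Bcl-xL works. That fragment is still helical, so circular dichroism gives no warning. Nobody knows how the tail helps at the channel, and whether your protein needs its own is something you must test.

First, establish that your full-length preparation really has its tail, using intact mass or isoelectric focusing. Soluble Bcl-xL from bacteria is sometimes trimmed while keeping its N-terminal tag and looking normal on SDS-PAGE.

Next, test a known membrane function away from the channel. For Bcl-xL, that would be blocking Bax-driven dye escape from liposomes.

Then record both versions at matched concentrations and submaximal agonist, with buffer and a positive control. If both are silent, revisit membrane activity, agonist dose and that control before excluding regulation. If they work equally, the fragment will do under those conditions. If only the whole protein works, try more fragment before calling it inactive, and continue with the whole protein.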